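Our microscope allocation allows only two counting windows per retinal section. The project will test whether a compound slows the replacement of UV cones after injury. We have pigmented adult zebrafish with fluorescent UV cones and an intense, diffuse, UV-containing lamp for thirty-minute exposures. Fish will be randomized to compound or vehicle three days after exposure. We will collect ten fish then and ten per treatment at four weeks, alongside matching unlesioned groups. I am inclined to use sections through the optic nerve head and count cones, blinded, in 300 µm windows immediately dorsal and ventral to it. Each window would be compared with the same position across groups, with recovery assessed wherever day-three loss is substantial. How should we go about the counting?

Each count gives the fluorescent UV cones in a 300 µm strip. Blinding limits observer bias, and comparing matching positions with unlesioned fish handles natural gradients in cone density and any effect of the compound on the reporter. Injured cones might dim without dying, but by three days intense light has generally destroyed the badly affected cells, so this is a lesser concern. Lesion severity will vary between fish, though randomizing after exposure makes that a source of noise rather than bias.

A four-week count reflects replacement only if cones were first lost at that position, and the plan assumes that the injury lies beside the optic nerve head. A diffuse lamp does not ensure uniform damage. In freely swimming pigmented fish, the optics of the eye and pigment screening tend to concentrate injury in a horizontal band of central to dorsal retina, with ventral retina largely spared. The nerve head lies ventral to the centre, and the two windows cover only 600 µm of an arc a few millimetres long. Does that offset matter for this question? It would if the windows were meant to represent the dorsal and ventral halves, because tissue just dorsal to the nerve can still belong to the ventral half. Here, however, compound is compared with vehicle at the same position, so the offset is shared by both groups and cannot create a treatment difference. It also means that the dorsal window runs toward the centre, where injury is expected.

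The ventral window may well lose few cones. The day-three fish will reveal that, and the plan already assesses recovery only where loss is substantial. A window need not contain the whole lesion to show how well its own missing cones are replaced.

Count as proposed, blinded, in the 300 µm windows on either side of the nerve head. Keep the two positions separate, so that a lightly damaged window does not dilute the other, and treat each fish as one replicate. I am fairly confident that this will give a sound comparison, with the dorsal window probably the more informative.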